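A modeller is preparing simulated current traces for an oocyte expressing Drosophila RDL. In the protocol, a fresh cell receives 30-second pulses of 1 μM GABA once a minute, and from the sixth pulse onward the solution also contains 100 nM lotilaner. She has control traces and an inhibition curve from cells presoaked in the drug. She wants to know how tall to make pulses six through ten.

A hasty model would leave peak six unchanged or shrink it, when it should grow to about 130% of control.

To see why, let R(t) be current relative to control. Slow block alone gives R(t) = 1 − B(1 − exp(−t/τ)), where B is the final fraction blocked and τ is the onset time constant. No choice of τ makes this exceed one. But current is proportional to open probability, which an allosteric drug can shift either way, and low GABA leaves room for an increase. Presoaked cells are measured after first contact has passed, so their curve cannot supply its direction.

Each pulse therefore needs its own measured factor: 100 × test current / corresponding current in pulse five, calculated for both peak and end current without averaging across pulses. Draw peak six near 130%, sagging to slightly above control at 30 seconds, and peaks seven through ten near 70%. Fipronil, by contrast, would already inhibit pulse six.

Support for these sizes is narrow and the mechanism is untested, so record from unexposed cells before modelling other concentrations.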